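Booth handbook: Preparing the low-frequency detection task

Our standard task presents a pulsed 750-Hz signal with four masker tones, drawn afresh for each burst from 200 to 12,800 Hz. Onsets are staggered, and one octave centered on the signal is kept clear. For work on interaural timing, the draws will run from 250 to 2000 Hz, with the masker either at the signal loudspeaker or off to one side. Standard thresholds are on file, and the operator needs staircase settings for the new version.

1. Subtract each listener's quiet threshold from their filed threshold. Those near quiet stand to worsen most, while heavily masked listeners may barely move.
2. Raise starting levels and ceilings to accommodate about 20 dB more masking, within safe limits. Usable width falls from five octaves to two, so density suggests only 10 log10(5/2) = 4 dB. That misses the larger effect, which is that the signal stops standing apart from the masker.
3. Run a reference with masker tones within a third of an octave of 750 Hz, keeping count, level and timing. Adopt it as the expected co-located threshold, because a three-octave masker can be this effective despite the clear octave.
4. Interleave both ranges in each listener. The 20 dB allowance is provisional, and practice could distort the comparison.
5. Include a ten-tone broad masker. It matches the new two tones per octave, separating density from bandwidth.
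6. Calculate release as co-located minus separated threshold within each range, and inspect individual baselines. Someone already near quiet has almost no masking for separation to remove.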